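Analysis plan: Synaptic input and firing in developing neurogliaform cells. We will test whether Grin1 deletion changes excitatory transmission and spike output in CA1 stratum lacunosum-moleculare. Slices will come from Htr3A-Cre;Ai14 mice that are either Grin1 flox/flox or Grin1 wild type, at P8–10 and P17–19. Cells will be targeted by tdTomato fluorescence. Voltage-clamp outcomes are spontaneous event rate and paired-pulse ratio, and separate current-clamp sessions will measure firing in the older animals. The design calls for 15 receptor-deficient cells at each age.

**Rationale.** The primary analysis will group cells by measured receptor function. With this driver, we anticipate that about one quarter of labeled cells will have no synaptic NMDA current, another quarter will have low NMDA/AMPA ratios, and half will exceed 1, at either age. Grouping by fluorescence could thus hide half the effect. Near-complete loss of the same allele's function under Nkx2.1-Cre does not validate our cross.

**1. Measurement.** Every voltage-clamp recording will end with peak AMPA current at −70 mV under GABA receptor blockade, followed by peak NMDA current at +50 mV after AMPA receptor blockade. Stimulation will remain constant. The ratio is NMDA divided by AMPA, and AP5 will confirm the current in a subset.

**2. Classification.** The threshold at each age will be the lower limit of same-lineage controls. Mutant cells beneath it are hypofunctional, including nulls, and the remainder are escapers. We will display the full distributions and absolute NMDA amplitudes, because increased AMPA current also reduces the ratio. These categories describe function and do not establish genotype.

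**3. Sample size.** Dividing 15 by an affected fraction of 0.5 gives 30 labeled mutant cells per age. A null-only analysis would require about 60. Support for these fractions is thin and the cause of escape is unknown, so pilot recordings will update both targets.

**4. Outcomes.** Each outcome will be plotted against the ratio and estimated separately on either side of the threshold, accounting for clustering by animal. We will omit stratification only if the pilot shows uniform loss.

**5. Internal controls.** Escapers and reporter-negative neurogliaform cells in mutant slices will be compared with wild type. A change confined to hypofunctional cells will favor a cell-autonomous explanation, while a shared change will suggest a network effect.

**6. Current clamp.** Spontaneous event rate above the control maximum, provisionally 4 Hz, will serve as a proxy once checked in juvenile cells with both measurements. Cells assigned this way will contribute to firing analyses and never to tests of event rate.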